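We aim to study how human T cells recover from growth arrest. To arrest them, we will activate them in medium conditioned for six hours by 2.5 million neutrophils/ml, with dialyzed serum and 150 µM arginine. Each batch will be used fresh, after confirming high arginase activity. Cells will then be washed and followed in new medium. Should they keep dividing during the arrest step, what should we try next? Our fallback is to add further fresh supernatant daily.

One might blame enzyme decay in storage, but these batches are fresh and their activity is checked.

The weak point is that the plan delivers the agent of a slow change and assumes that the change has happened. A catalyst needs time to exhaust its substrate. Anything in the same mixture that acts promptly in the other direction gets a head start, and replenishing the mixture renews that advantage.

Six-hour medium carries arginase, but it also carries arginine and a small factor that stimulates activated T cells. You cannot count on the transferred enzyme to catch up before division starts. Daily additions would resupply both nutrient and stimulant, and your supposed recovery would be measured in cells that had never stopped.

The next thing to change is conditioning time. Stimulation appears within minutes and still prevails at 24 hours without any inhibitor, whereas suppression takes over at about 48 to 72 hours. Leave the neutrophils for 72 hours at your present density before transferring the medium. Measure arginine at harvest. About 25 µM is consistent with complete suppression, though it is no sharp cutoff. Run a companion well with 500 to 1,000 µM arginine added, which should overshoot the activated control, and verify arrest by dye dilution before beginning any recovery measurements.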